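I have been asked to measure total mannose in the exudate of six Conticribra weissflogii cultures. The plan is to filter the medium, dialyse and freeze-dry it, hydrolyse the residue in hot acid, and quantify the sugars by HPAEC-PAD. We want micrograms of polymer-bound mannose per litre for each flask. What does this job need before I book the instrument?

Unpurified medium from this diatom makes me think of false negatives. Anecdotally, Polaribacter enzymes that digest pure sulfated mannan can do nothing to it, for reasons still unknown. For an enzyme assay, I would enrich by anion exchange and trust a negative only with a recovered spike and enough sensitivity.

But here acid breaks the bonds, so there is no enzyme to fail. I also want all the mannose, and a selective column could discard some. I will hydrolyse as planned, with my usual blanks and standards, and report total mannose.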